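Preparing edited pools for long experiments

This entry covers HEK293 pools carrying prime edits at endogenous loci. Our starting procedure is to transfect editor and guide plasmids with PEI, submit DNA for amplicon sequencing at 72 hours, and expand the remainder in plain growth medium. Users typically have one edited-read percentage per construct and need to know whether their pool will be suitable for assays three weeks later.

Edited reads come mainly from cells that absorbed the most transfection mixture. Those cells probably die or stall, so expect the percentage to drop even for a permanent, harmless edit. Evidence is limited to reporter work, and toxicity remains unproven.

1. Sequence at 72 hours and every three days until values level off. Report retention as late fraction divided by early fraction. Compare constructs on matching days, because timing alone can change their ranking.

2. Test growth independently of delivery. Sort cells, allow recovery, and identify edited and unedited clones by genotyping. Mix edited cells 1:1 with unedited cells and, separately, with parental cells. Sample every three days for twelve days. Stable mixtures beside a falling pool implicate delivery.

3. If you also use a reporter, compare cultures with and without selection for its linked marker, because silencing can mimic lost editing.

4. Try low-toxicity reagents alongside PEI. Judge them by late yield, since some loss usually remains.

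5. If yield is inadequate, integrate editor and guide using piggyBac. Link puromycin resistance to the editor through P2A and select continuously, so edits can accumulate over weeks. **Replace the standard CMV promoter with CAG.** Integrated CMV editors can do worse than transient delivery, possibly through silencing. The difference can exceed tenfold when guides are added weeks later, but is unknown for all-in-one vectors. Keep a transient control, as integration results vary.

6. If editing remains low after about a week of selection, check editor expression first. Redesigning the guide cannot compensate for missing editor.

7. Remove the transposon from the pool before cloning, because some clones resist excision. Use excision-only transposase and thymidine kinase counterselection, with that marker built into the transposon. Confirm by quantitative PCR, since unexcised cells can survive.

8. Repeat the time course whenever cells or reagents change. Pluripotent cells given a stem cell lipid reagent may show no decline, though seeding density matters greatly.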